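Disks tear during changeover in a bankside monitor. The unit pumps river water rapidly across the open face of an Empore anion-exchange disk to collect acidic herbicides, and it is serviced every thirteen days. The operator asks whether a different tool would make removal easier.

Thirteen days of direct flow exceeds the week or so after which these disks can start losing strength, so gentler tools are unlikely to help. Run uncovered disks for only one to four days, as a screen. For longer runs, install a 0.2 µm polyethersulfone membrane over the disk and recalibrate the cell. Set the service interval within the measured linear uptake period, because some herbicides can still reach half of equilibrium in about six days. Disk life in pumped cells is uncertain, so confirm it with spares.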